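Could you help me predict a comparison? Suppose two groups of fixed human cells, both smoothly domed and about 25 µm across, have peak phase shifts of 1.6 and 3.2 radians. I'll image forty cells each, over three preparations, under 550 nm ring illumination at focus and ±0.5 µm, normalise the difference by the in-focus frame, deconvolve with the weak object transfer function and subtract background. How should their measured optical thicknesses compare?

The true peak optical path differences follow from multiplying phase by wavelength and dividing by 2π, giving 140 nm and 280 nm. The question is whether reconstruction preserves that ratio.

Both phases are well above the usual weak-object limit, which might suggest that the thicker cells will be compressed. At small defocus, however, contrast from a smooth object depends on local slope and curvature, and linearity can survive a large total phase. Treating the 3.2 radian cell as a parabolic dome of radius 12.5 µm gives a maximum slope of roughly 0.5 radians per micrometre, deflecting light by about 0.045 radians. Over 0.5 µm, rays move only about 20 nm sideways, and interior intensity changes by roughly 0.4%. Appreciable nonlinearity would require much steeper features, or a ring so close to the pupil edge that these small deflections clip much of the light, which would show as marked darkening in focus. There is also no wrapping at π, because phase is recovered from intensity differences.

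Broad objects transfer weakly, so regularisation and background subtraction can lower the recovered heights. Since both groups share the same width and shape, identical processing should remove about the same fraction from each, leaving the ratio intact.

The 3.2 radian cells should therefore measure about twice the optical thickness of the 1.6 radian cells, nominally 280 nm against 140 nm, with both absolute values possibly somewhat low. Equating this with twice the physical height would additionally require equal refractive indices.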